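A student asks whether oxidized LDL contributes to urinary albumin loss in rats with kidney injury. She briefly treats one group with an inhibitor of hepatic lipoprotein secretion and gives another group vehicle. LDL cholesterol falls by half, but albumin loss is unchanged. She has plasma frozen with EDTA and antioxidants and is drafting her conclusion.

**Most people would first cite cholesterol as proof of depletion. Why is that insufficient?**

Total oxidized LDL approximates LDL concentration times oxidation per particle. If continuing oxidation doubles the latter, 0.5 × 2 = 1, and exposure is unchanged.

**What should she measure?**

She should assay oxidized LDL in equal plasma volumes with the oxidized-phospholipid antibody E06, requiring a fall beyond assay and control variation. The offset rests on limited mouse evidence, so rats need checking.

**What if it has not fallen?**

Her hypothesis remains untested. She should also reduce oxidation, then measure again.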